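When does a tag become a treatment? Immunologists feed macrophages a sugar carrying adamantane, a chemical handle that lets them grip suitably coated partners. But labelled cells become stickier and more mobile with no partner present. The handle itself probably activates them, though we don't know how.

Yeast geneticists supply EdU, which is built into new DNA, to see replication. In a mutant lacking one chromatin assembly factor, an ordinary dose can severely hinder replication, again by an unknown route. In each case, the system responds to being labelled, and its response passes for natural behaviour.

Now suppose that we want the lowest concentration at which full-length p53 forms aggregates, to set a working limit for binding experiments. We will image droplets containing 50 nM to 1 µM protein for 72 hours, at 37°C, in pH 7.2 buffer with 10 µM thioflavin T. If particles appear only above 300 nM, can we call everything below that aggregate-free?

Notice that our label, too, is on hand while the work is being done, so it can affect the outcome. For the sugar or EdU, read thioflavin T, and for migration or replication, read assembly. One parallel errs upward and the other downward, so we need a fact about p53: 10 µM dye inhibits its aggregation, plausibly by binding the assembling molecules. Our limit could come out too high, and we would trust samples that aggregate once the dye is omitted.

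Happily, we can keep this label if we use as little as detection allows. At 1 µM it reveals individual aggregates without significant interference. Take the lowest protein concentration that measurably aggregates, and incubate it with 0, 0.5, 1, 5 and 10 µM dye. Top all up to the same level before counting. Then find your limit using the smallest dose that works live and matches the dye-free incubation.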